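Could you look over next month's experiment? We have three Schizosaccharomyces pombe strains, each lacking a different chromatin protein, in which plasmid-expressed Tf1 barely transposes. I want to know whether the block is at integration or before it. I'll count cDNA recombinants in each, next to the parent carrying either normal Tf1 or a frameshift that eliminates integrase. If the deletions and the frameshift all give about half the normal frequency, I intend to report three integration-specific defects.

Add a Tf1 whose integrase is present but catalytically dead. In your system, such active-site mutants keep around two-thirds of normal recombination, against around half for the frameshift. Your supposed result could therefore fall short of what a clean failure of integration gives. Integrase protein probably helps recombination without doing any chemistry, though differences between reporter constructs could account for some of the gap.

Start by placing the normal, frameshift and active-site elements in one reporter backbone. Pick at least three independent isolates for each control and each deletion. Check that neither defective element transposes above background, and that the dead integrase is as abundant as the normal one.

Next, induce all cultures together in liquid for four days. Plate for recombinants and for viable cells, correct for dilution, and divide the first count by the second. Report each value relative to normal Tf1 in the parent. Don't substitute replica patches, which can hide even a twofold loss.

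Look at the controls before the deletions. Should the two agree, the frameshift is an adequate yardstick. Should dead integrase be consistently higher, judge the deletions against that. One workable scheme averages three different active-site mutants and excludes hosts below 60% of wild type, but it has not been shown to sort hosts better, so fit your threshold to the variation among your own isolates.

Whatever the scores, immunoblot all three deletions for integrase and the structural protein Gag. Good recombination can coexist with reduced protein, and a fall of twofold or more in either is reason to put that strain aside.

For a deletion that sits below the baseline, measure cDNA before claiming an earlier block. Describe a defect as integration-specific only when the strain reaches the chosen baseline and both proteins pass.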